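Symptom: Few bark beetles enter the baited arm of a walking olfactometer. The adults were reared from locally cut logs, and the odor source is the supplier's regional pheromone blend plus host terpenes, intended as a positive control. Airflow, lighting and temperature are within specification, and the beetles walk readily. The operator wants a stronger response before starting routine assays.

Possible cause: The blend may differ from this population's own signal, despite its regional label. Running more beetles cannot correct that.

Remedy: Collect volatiles from local beetles boring in host material, identify them, and mix a matching blend. Prepare it both with and without the classic pheromone component, even if that compound is considered indispensable. Test these and the supplier's blend against host terpenes alone, keeping terpenes constant, randomizing order and swapping arms. Adopt the most attractive blend as the control. Confirm it outdoors before using it in traps.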